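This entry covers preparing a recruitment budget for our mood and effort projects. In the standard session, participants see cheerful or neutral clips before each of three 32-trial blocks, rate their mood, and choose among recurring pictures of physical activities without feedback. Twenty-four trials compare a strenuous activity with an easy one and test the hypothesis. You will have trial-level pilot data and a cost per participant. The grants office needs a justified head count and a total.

Session data come from people whose mood is induced three times while they face the same options. Their ratings may shift equally each time even as the effect on choices falls steeply. The effect size behind your budget therefore depends on when the critical trials occur.

1. Fix the schedule first, because it can change costs two- or threefold. Put all 24 critical trials in block one with only essential fillers. In larger sets, let any overflow open block two. Secondary trials go later, where their mood effects will probably be understated.

2. Calculate R = Σ w_b × λ^(b−1), the fraction of the initial effect that survives pooling. Here w_b is the share of critical trials in block b, and λ is the fraction retained per block. Try 0.45 and 0.7. Even thirds give R values of 0.55 and 0.73, against 1 for the recommended schedule.

3. Add later critical trials only if they increase R/√(τ² + p(1−p)/n), since precision gained can be outweighed by dilution. Here n counts critical trials, and the pilot supplies the mean choice proportion p and the true within-group variance τ².

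4. Compute the sample needed for the first-block effect. If you intend to pool blocks, multiply by roughly 1/R². A requirement of 100 people would become about 190 to 330 with even thirds. Allow for exclusions, then multiply by the cost per participant.

5. Preregister the first-block contrast so that the primary test matches the budget. If critical trials span blocks, counterbalance items and fit a mixed-effects logistic regression with group, block and their interaction. Number blocks from zero so that group estimates the initial effect. In computational models, scale mood by λ^(b−1) and compare with λ = 1.

6. Before submitting, plot pilot choice differences by block and within-block position, because these planning values are thinly supported and ratings cannot verify them. Pilot any longer blocks. Spread trials if the effect proves stable or its time course is your question, and reassess for tasks with feedback, where learning may build effects up.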